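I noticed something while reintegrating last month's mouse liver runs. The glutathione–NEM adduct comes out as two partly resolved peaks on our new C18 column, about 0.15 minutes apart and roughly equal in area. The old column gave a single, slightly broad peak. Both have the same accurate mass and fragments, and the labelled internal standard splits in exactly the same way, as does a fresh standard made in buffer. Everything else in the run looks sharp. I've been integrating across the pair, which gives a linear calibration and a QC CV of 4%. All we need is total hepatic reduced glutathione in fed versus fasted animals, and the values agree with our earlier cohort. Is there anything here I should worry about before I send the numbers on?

No, there's nothing to worry about, and you can send the numbers on. The two peaks are almost certainly the diastereomers of the glutathione–NEM adduct. The reaction creates a new stereocentre, giving two forms in roughly equal amounts with the same mass and fragments. Your new column partly separates them, whereas the old one merged them into that slightly broad peak.

Your own checks cover the alternatives. The fresh standard in buffer rules out a liver interference, and the sharp peaks elsewhere argue against a column void or bad fitting. The labelled standard splits identically, so it is still tracking the analyte properly.

Integrating across the pair is the correct way to quantify it, as your linear calibration and 4% CV bear out. Use the same window for analyte and internal standard, and save it in the processing method so that the software doesn't pick just one peak in a later batch. There's no need to rerun anything or change the gradient.

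For the methods, it's enough to say that reduced glutathione was measured as its NEM adduct, with the two diastereomer peaks integrated together. I'd label the results "reduced glutathione (GSH)", since readers often take "total glutathione" to include GSSG.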